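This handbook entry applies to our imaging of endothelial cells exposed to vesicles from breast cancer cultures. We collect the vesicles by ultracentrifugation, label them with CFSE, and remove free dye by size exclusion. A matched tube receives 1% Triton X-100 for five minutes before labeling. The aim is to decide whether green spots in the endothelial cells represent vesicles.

Most people start by treating the Triton tube as a blank. It can give almost the full signal, because resistant vesicles and protein aggregates can both carry dye through the column.

1. Examine both eluates by electron microscopy, particle counting, and fluorescence. This matters most, because spots in cells cannot reveal what survived.
2. If bilayers persist, pilot more detergent solution and longer incubation, since lysis is incomplete. If fluorescent particles lack bilayers, try a density gradient, since aggregates are likely. Recheck afterward, as both remedies are unvalidated.
3. Include buffer, dye-only, and processed unconditioned medium to test autofluorescence, carryover, and serum particles. Low readings do not exclude cell-derived aggregates.
4. Dose equal volumes from equal inputs, with a dilution series to confirm that losses are detectable.
5. Measure area above a blank-derived threshold, omitting autofluorescent debris. Calculate 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across preparations.
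6. Call a low result detergent-sensitive. For a high result, write "cell-associated CFSE-labeled material," because the source remains unresolved.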